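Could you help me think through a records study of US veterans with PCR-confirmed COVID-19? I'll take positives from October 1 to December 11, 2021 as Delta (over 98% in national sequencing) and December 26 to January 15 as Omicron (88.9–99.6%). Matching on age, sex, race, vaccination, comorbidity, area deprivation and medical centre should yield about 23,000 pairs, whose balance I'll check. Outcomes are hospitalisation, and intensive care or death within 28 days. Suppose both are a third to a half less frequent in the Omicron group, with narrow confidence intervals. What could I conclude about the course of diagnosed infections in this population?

You could conclude that, among comparable veterans with PCR-confirmed infection, illness in the Omicron period ran a substantially milder course, with a third to a half less risk of both hospitalisation and intensive care or death within 28 days.

Assigning variant by date will put some Delta infections in the Omicron group, but too few to alter that conclusion. Your figures put the contamination at about 11% at the start of the window and under 1% by the end, while the Delta group is almost pure. Mixing also makes the groups more alike, so it would shrink a real difference. Even if 11% applied throughout, observed risk ratios of 0.50 and 0.67 would correspond to roughly 0.44 and 0.63 after correction. The actual shift would be smaller, so you don't need to sequence each patient.

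Provided the balance checks are satisfactory, matching makes age, vaccination status, comorbidity and centre unlikely explanations, and the narrow intervals make chance implausible. The fall in intensive care or death is especially persuasive because that outcome depends less on discretionary admission decisions.

Report absolute risks alongside the ratios, and describe the finding as the course of diagnosed infections in this mostly older, male population, with the immunity it had at the time. In that setting, Omicron infections were considerably less likely than Delta infections to become serious.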